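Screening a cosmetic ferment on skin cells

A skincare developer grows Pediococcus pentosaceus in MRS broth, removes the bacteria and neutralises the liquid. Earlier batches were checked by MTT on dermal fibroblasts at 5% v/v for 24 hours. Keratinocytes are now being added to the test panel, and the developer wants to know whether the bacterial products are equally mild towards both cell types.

The fibroblast dose cannot simply be carried over, because the ferment contains broth, and cells differ greatly in how much they can bear. About 3% unused MRS can halve the MTT signal of bronchial BEAS-2B cells within a day, whereas H69 cholangiocytes need about tenfold more. These values rest on limited evidence and do not predict skin cell tolerance, which must be measured.

First, expose each cell type to sterile, pH-matched MRS in twofold steps from 4% to 0.0625%, extending upwards if it is tolerated. Use the medium, seeding density and exposure time planned for the screen. Dilute the ferment identically.

Express viability as 100 × (treated − blank)/(untreated − blank). Each cell type's ceiling is the highest broth dose that leaves about 90% viability. Compare the two only at or below the lower ceiling, dividing ferment viability by broth viability at the same dose. This may mean retesting the fibroblasts.

Merely adding a 5% broth control is insufficient. If that control is badly damaged, the ratio has a small, unstable denominator and says little about the bacterial products.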